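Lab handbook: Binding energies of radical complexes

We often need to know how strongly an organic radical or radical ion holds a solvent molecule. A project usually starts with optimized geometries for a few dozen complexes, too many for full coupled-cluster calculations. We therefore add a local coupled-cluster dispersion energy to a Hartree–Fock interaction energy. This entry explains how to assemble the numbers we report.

1. Run unrestricted Hartree–Fock (UHF) on the complex and on each fragment in the complex's basis, to correct for basis set superposition.
2. Compute the HFLD dispersion energy with quasi-restricted orbitals (QROs), because this step alone needs a restricted determinant.
3. Form ΔE_int = E_UHF(complex) − ΣE_UHF(fragments) + E_disp. Take care to copy the UHF energies, not the QRO energies. Reusing the restricted determinant looks consistent, but it tends to cost a few tenths of a kcal/mol or more for aromatic radical cations with water. Elsewhere, the references perform similarly on average.
4. Keep UHF even if it performs badly in MP2, since that failure does not carry over to HFLD.
5. Inspect ⟨S²⟩ for the complex and every open-shell fragment. If contamination is strong, also compute QRO and restricted open-shell (ROHF) totals, which may then be better. An excess of about 0.2 is a warning, not a calibrated cutoff.
6. Check one representative complex against DLPNO-CCSD(T), because the evidence for this default covers few kinds of system.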